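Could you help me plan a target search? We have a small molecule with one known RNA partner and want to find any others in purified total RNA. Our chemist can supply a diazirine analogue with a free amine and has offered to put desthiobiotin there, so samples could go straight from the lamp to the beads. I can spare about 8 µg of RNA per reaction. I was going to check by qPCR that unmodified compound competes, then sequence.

Keep desthiobiotin off the probe until crosslinking is finished. The tag or its spacer appears to have a weak affinity for RNA, and irradiation can trap enough bystanders to mask your target. Your competition check could succeed regardless. Late tagging costs about half the sample, but is the better choice even at 8 µg.

1. Ask your chemist to cap the amine using 4-pentynoic acid NHS ester and to supply the corresponding ligand-free diazirine-alkyne.
2. Refold the RNA, keep a fraction f as input, and allow 30 minutes of binding with each compound. Illuminate for 15 minutes at 365 nm, then ethanol-precipitate.
3. Add 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Hold at 37 °C for an hour and precipitate once more.
4. Denature, and rotate with streptavidin beads for an hour. Rinse twice in 1% SDS, twice in 50 mM NaCl buffer and twice in 500 mM NaCl buffer.
5. Heat in 95% formamide with 10 mM EDTA at 95 °C for five minutes, and clean the eluate on a column.
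6. Try doses from 10 to 100 µM, assaying your known partner and two unrelated RNAs by RT-qPCR. Compute percent input as 100 × f × 2^(Ct_input − Ct_pulldown). Pick the highest partner-to-unrelated ratio, since more probe also brings more background. Look for near-zero control recovery and competition confined to the partner.
7. Sequence three replicates each of probe and control, removing rRNA if messenger RNAs matter. Expect small changes, begin with log₂ fold change above 0.5 and adjusted p below 0.05, and verify candidates by competition.

This has been established for only one ligand and riboswitch, and not for ordinary biotin or doses under 10 µM. If pretagging proves unavoidable, first demonstrate that a tagged, ligand-free compound captures little RNA at your dose.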